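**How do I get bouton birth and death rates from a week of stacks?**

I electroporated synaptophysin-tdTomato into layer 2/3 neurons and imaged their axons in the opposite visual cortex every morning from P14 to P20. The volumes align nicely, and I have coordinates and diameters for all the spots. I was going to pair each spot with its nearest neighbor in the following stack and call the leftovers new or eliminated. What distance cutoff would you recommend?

No cutoff will work. At these ages puncta move, split and merge within minutes, so a surviving bouton can register as one death plus one birth. A generous radius picks up neighbors, and discarding small spots fails because big ones travel too. Your earliest days are probably inflated most.

Count spots in the same volume each morning, calculate D = count/volume, and report 100 × (D₂ − D₁)/D₁ as net change. To follow individual spots, collect new stacks every 30 seconds for up to 30 minutes and track them in 3D.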